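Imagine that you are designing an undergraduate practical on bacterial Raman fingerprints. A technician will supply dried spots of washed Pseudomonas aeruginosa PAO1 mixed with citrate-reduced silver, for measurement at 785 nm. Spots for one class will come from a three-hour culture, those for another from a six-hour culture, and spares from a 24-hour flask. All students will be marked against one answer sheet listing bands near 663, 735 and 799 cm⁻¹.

The spectrum of washed, dried PAO1 depends on culture age, with pyocyanin dominant at 6 hours and insignificant at 3 and 24 hours.

1. Will one answer sheet serve everyone?

No. It lists guanine-, adenine- and uracil-related bands, while the six-hour class will mainly see pigment. Choosing flasks by eye will not help, because the blue-green 24-hour culture gives little pigment signal after washing.

2. How should the technician standardise the samples?

Start cultures at OD 0.15, try all three ages on three separate days, and adopt one for every class. Six hours is usually the most reproducible. Dilute each harvest to OD 0.3, as cell density can affect the bands as well.

3. What should students compare their spectra with?

Give them blank colloid, nucleobase and pyocyanin standards, and a spot from 60 µL of final wash, filtered at 0.22 µm and mixed with 80 µL of colloid. If that spot shows pyocyanin, prepare fresh samples with more washes. If only the cell spots do, award the marks for identifying cell-associated pyocyanin.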